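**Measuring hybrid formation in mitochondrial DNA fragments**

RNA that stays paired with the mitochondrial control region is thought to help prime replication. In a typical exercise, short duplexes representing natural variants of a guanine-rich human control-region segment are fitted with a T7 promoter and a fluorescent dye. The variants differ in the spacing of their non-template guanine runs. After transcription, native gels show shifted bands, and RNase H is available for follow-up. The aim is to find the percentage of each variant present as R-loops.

Measure yield without digestion. The displaced strand may fold into a G-quadruplex (G4), and such R-loops can partly withstand RNase H, particularly when the G4 loops are short. Equating yield with digestible signal can thus make a productive variant look poor.

1. Transcribe each variant for a recorded time, keeping some DNA untranscribed.
2. Prepare two parallel reactions without GTP. One receives 1 mM ITP and 4 mM GMP, which should prevent both R-loop bands. The other receives 7-deaza-GTP and GMP, which should prevent the slower band (containing a DNA:RNA G4) but spare the faster (containing a DNA G4).
3. Prepare a G4-only marker by cooling DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. It should migrate just above duplex and, if transcribed, give mainly the faster R-loop.
4. Stop a separate 20 µL reaction with about 1 µM competitor promoter DNA. Add 2.5 U RNase H for 5 minutes at 25 °C.
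5. Quench all samples, unheated, with about 10 mM EDTA and 0.08% SDS. The detergent prevents bound polymerase from shifting the faster species upward.
6. Resolve them on 10% native polyacrylamide at 4 °C for roughly an hour. Excite the DNA dye directly, because stains also detect RNA and FRET depends on folding.
7. From the **undigested** lane, calculate R-loop % = 100 × (faster + slower) / total DNA signal, and also list each species. Without further evidence, omit bands that persist with ITP or align with the marker.
8. Express resistance separately by dividing the faster band's digested lane fraction by its undigested fraction.

The assignments are indirect, so resolve conflicting controls by testing the surviving band for labelled RNA. The evidence comes mainly from short templates with thymine loops, and laboratories report differing sensitivities. Warmer, longer digestion can remove resistant R-loops entirely, so no universal correction applies. Check each template and enzyme with time courses at 25 and 37 °C beside the marker.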